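**Study guide: borrowed specificity**

A tool validated on a short list of tissues or stages may also select things left off that list.

The mouse kidney driver γGT-Cre, for example, can delete genes in the spine while a long bone tests negative. That deletion possibly explains vertebral deformities otherwise credited to the kidney. Clearing one bystander does not clear the rest.

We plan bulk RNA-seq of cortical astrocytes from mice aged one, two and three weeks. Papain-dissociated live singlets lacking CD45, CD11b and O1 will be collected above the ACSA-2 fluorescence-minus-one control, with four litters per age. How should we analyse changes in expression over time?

One selector is trusted across several stages, so shifts in what it captures could masquerade as changes within the target.

| Role | Knockout | Sort |
|---|---|---|
| Selector | γGT-Cre | ACSA-2 |
| Bystanders checked | Long bone | Immune cells, oligodendrocytes |
| Overlooked | Spine | Dim events |
| Possible false claim | Kidney effect | Astrocyte maturation |

In adult brain, ACSA-2-intermediate events add neuronal and endothelial RNA despite these gates and poor neuron survival. Their scatter is distinct, and high-only sorting leaves both signals very low. Pups may differ, so compare high-only, combined and unsorted samples at each age by qPCR for Aldh1l1, Tubb3 and Pecam1. If the pattern holds, collect only high cells. Record each sample's intermediate fraction, and independently validate any age trend that tracks it.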